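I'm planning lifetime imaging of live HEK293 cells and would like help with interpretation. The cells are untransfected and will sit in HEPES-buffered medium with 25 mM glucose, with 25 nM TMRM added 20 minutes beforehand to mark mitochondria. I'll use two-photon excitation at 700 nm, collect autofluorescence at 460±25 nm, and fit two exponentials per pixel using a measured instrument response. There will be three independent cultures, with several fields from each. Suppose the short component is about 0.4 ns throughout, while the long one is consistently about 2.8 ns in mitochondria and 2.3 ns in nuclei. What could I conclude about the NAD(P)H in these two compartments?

NADH and NADPH have essentially identical spectra, with lifetimes near 0.4 ns when free and several times longer when enzyme-bound. Could other fluorophores be supplying your long component? They would need to emit substantially at 435–485 nm, but flavins peak near 525 nm and TMRM near 575 nm, and cultured HEK293 cells have little collagen or lipofuscin. Your signal is predominantly NAD(P)H.

You can conclude that both compartments contain free and bound cofactor, and that the bound pools differ, with longer-lived fluorescence in mitochondria. This is consistent with a larger NADPH share of the bound pool there, or with different enzyme partners. The fitted amplitudes will tell you the relative bound fractions.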